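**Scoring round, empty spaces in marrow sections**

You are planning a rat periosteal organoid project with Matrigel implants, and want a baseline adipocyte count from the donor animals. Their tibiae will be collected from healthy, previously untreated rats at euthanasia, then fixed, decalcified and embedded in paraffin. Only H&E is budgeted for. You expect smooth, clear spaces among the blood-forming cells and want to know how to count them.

**When to investigate:** Empty spaces can mislead in the implants. Rat periosteal organoids grafted in Matrigel under nude mouse skin contain vacuoles that resemble fat cells but are negative for perilipin and Oil Red O. Residual gel is suspected without being proven, and missed lipid has not been excluded. That material calls for frozen sections, both stains and an identically processed fatty control.

**What applies here:** The tibiae come from untreated donors. Their marrow has had no gel and no injury, so there is no reason to suspect carrier or fat necrosis. Its fat cells look empty because paraffin processing removes their lipid, which is their normal appearance.

**Action:**

1. Select the same anatomical region in every tibia.
2. Identify typical adipocytes by their rounded outlines, thin rims and, where visible, flattened peripheral nuclei.
3. Exclude tears and endothelium-lined vessels.
4. Divide the count by the marrow area examined.

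Proceed with H&E as budgeted, and report adipocytes per square millimeter for each rat.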